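A maize kernel that resists fungal contamination at the customary 31°C can lose its advantage at 35°C, probably because heat weakens its defences. A breeder screening at one temperature may therefore choose the wrong parent for a hot region.

Biochemists can be misled too when choosing a fuel for protein synthesis in yeast extract. Creatine phosphate beats fructose bisphosphate in desalted extract but can lose in crude extract, probably because desalting removes molecules needed to use the sugar. Both rankings partly reflect how well each entrant suits the test.

Consider a request to our screening facility.

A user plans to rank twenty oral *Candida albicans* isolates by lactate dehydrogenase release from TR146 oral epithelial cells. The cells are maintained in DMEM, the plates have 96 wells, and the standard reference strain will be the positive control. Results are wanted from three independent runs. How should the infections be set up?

Twenty different fungi will share one medium, and any that it suits badly will be underrated. Carrying DMEM over would be like accepting 31°C or desalted extract without question. Most vaginal isolates form hyphae poorly in serum-free DMEM and may cause no reproducible damage to A431 cells, even while the reference works. We suspect that oral isolates could also appear falsely harmless, but this pairing needs its own check.

We recommend starting with serum-free, phenol red-free RPMI-1640, which distinguishes vaginal isolates at one yeast per 100 epithelial cells over 24 hours. Pilot several oral isolates and the reference at that dose, with serum-free DMEM alongside. Include uninfected wells in each medium and look for hyphae. Adopt RPMI if the monolayers tolerate it and the isolates reproducibly exceed background.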